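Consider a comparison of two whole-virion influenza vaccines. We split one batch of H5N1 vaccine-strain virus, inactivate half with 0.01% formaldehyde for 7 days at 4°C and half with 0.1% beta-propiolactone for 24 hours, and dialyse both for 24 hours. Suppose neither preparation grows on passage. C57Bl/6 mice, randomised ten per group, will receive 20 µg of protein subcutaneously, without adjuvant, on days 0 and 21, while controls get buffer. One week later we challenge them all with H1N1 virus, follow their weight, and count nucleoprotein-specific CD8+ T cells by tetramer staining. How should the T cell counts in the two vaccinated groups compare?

Inactivation and the passage test establish that a virus cannot replicate. Formaldehyde became standard for vaccines judged by antibody, which chiefly requires that surface epitopes survive. A CD8+ response asks for something more: nucleoprotein must reach the MHC class I pathway. A non-replicating virion achieves this most efficiently when haemagglutinin refolds in the acidic endosome, fuses the membranes and releases the core into the cytosol.

Formaldehyde may therefore disable the very step being measured. It cross-links proteins, restraining the movement that haemagglutinin needs. Although 0.01% is dilute and the reaction is cold, seven days is a long exposure, and substantial loss of fusion is likely. Dialysis removes free reagent but leaves stable cross-links. Equal protein doses would then deliver unequal amounts of cytosolic antigen.

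Beta-propiolactone could also impair fusion, since it modifies proteins as well as RNA. To erase the difference, however, it would have to be about as damaging as the week of cross-linking. Partial retention of activity is more likely. Dendritic cells can also cross-present fusion-inactive particles, which should preserve some priming in the formaldehyde group.

The beta-propiolactone group should thus show more nucleoprotein-specific CD8+ T cells early in the recall response, probably with less weight loss. The formaldehyde group should fall between it and the buffer controls, although later counts may be inflated by poorer viral clearance. The formaldehyde preparation would understate what fusion-competent virions can do. A low-pH haemolysis or lipid-mixing assay on both preparations, against untreated virus, would check this explanation before immunisation.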